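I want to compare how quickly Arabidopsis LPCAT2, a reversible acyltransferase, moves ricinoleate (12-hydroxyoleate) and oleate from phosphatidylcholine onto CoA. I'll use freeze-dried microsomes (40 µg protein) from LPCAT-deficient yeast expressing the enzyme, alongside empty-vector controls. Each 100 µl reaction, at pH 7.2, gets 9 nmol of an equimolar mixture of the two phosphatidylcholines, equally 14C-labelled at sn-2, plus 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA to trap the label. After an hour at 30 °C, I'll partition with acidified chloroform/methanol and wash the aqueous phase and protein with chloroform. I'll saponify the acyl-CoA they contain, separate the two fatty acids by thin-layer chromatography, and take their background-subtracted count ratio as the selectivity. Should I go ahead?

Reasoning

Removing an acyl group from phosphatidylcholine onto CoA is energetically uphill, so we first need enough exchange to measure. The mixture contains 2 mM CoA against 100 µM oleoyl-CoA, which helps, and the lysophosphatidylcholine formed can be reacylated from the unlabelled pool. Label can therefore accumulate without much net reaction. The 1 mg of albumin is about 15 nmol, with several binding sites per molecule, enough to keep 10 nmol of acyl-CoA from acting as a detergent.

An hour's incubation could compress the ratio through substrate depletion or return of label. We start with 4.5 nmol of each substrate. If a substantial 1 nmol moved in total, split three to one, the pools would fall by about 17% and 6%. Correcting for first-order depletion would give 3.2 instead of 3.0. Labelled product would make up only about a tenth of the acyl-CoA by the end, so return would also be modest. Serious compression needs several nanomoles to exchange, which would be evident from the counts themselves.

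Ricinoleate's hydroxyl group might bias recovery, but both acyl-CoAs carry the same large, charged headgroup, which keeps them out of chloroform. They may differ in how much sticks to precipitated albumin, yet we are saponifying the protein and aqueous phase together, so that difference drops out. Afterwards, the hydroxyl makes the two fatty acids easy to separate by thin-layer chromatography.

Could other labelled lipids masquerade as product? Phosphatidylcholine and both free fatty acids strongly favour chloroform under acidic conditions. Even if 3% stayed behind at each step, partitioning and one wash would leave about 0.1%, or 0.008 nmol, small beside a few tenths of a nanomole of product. Yet such efficient washing raises the opposite question: could we be discarding real product? Microsomes carry host thioesterases, and a chain that reached CoA and was then hydrolysed would be washed away as free acid. If 90% of one product and 10% of the other were lost, a true threefold preference could read as threefold the other way.

Nothing in the recipe tells us whether losses are so unequal. It takes an experiment to find out, and the limited evidence so far indicates that they are: ricinoleoyl-CoA is hydrolysed almost completely, even with unlabelled oleoyl-CoA present, whereas albumin protects the oleoyl ester. We could see this by giving each acyl-CoA to control microsomes with albumin and following the appearance of free acid.

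So we should revise the plan, keeping the chloroform phase and measuring each chain's transfer as free acid plus acyl-CoA, less the empty-vector background. A parallel tube with excess DTNB, which removes free CoA, will distinguish this route from phospholipase action. We can be fairly confident in that summed ratio, whereas the original would probably point the wrong way.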